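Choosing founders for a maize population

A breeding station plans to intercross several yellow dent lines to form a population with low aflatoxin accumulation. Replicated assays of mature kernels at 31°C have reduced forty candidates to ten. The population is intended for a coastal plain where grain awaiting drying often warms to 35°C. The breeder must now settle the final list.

The shortlist requires a second screen at an elevated temperature. Resistance expressed at 31°C may be wholly lost at 35°C, where Aspergillus flavus still forms abundant aflatoxin. Assay intact, viable kernels of every finalist concurrently at both temperatures, holding moisture, isolate and duration constant. Select the lines with the lowest maximum mean toxin across temperatures. Resistant and susceptible checks should separate at 31°C, although convergence at 35°C may reflect real failure. Because few genotypes have been examined, the frequency of such failure is unknown, and each candidate needs its own test.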